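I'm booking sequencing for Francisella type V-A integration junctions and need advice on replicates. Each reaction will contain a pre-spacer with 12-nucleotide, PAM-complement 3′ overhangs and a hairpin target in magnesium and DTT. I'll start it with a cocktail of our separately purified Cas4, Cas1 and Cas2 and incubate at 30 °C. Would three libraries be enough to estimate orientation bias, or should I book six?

Before counting libraries, look at the cocktail, which delivers the enzymes for two successive steps at once. If the second enzyme restrains the first, the pathway stops at its entrance, and does so in every replicate. Here trimming by Cas4 is the entrance, so six libraries would most likely buy you twice as much background, from which you might calculate a meaningless bias.

When these proteins are made separately, Cas1 turns off Cas4's nuclease, and untrimmed pre-spacers give no detectable integration. Whether it acts on Cas4 or covers the DNA is unsettled.

Split the cocktail. Give the pre-spacer 30 minutes at 18 °C with about 5 µM Cas4 alone, having checked by titration that shortened DNA persists. Follow with 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Pilot this on a gel beside simultaneous and no-Cas4 reactions. The junctions made this way are uncharacterised, so once you see a band, sequence three independent staged reactions and let their spread decide whether you need more.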